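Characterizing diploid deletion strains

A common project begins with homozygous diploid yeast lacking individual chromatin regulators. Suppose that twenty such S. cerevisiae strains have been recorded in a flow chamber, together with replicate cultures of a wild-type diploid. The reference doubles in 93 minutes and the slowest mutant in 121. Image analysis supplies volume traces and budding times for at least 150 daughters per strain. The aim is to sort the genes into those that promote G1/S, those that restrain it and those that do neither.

The appropriate statistic is the shift in G1 duration at equal birth volume. This duration is almost insensitive to growth rate, whereas log volume gain, being the product of rate and duration, falls whenever growth slows. Sorting by gain consequently places poor growers among the inhibitor mutants and can make delayed strains look normal.

Daughters born in the final 100 minutes are excluded first. The interval common to the central 80% of both birth-size distributions is then divided into ten bins of equal width, and the score is calculated as follows:

S = mean over bins of (mutant median duration − reference median duration).

A positive S points to a gene that promotes the transition, and a negative S to one that restrains it. An S near zero with low gain indicates impaired growth. Binwise rank-sum tests are combined by Fisher's method at an initial cutoff of 0.001, with reference replicates defining the minimum credible shift.

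The underlying rule is empirical, covering daughters at doubling times of 86–124 minutes, and its extension to mutants is assumed. Reference timing curves should be checked for agreement across carbon sources spanning the mutants' rates.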